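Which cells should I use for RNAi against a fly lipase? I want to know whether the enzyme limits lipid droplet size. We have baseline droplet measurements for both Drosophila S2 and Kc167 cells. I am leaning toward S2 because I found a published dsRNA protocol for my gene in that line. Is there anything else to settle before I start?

Best answer: People usually follow the published line, but it may barely express the gene, leaving RNAi nothing to remove. Pull untreated samples of both lines from several unrelated RNA-seq studies. Divide the lipase's value by the protein-coding total and multiply by a million. Values consistently under about one suggest that it is off, provided modestly expressed housekeeping genes show up well. That agreement outweighs one paper. Pick a line that clearly expresses the lipase, and confirm this in your own stock, looking at raw qPCR Ct values, before making dsRNA.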